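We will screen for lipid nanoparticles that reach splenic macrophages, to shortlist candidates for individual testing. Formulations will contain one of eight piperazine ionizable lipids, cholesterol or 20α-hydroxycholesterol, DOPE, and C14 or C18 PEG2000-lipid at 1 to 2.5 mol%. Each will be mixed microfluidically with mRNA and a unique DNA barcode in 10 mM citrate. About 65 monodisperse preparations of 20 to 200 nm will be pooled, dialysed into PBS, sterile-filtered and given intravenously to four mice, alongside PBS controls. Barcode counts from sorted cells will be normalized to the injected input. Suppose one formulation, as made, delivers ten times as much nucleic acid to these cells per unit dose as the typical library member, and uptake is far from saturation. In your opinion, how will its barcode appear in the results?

This design suits its purpose. Each barcode is packaged with its own formulation before pooling, so its abundance in sorted macrophages reports how much of that formulation's cargo arrived. Normalizing to the injected input corrects for unequal contributions to the pool, and all the candidates are compared within the same animals. With uptake far from saturation, they should compete very little.

The step worth thinking through is pooling, since the particles are characterized separately but injected together. To erase a tenfold advantage, they would have to aggregate or fuse extensively enough for different barcodes to travel as one. There is little to drive that here. All are monodisperse, PEG-coated particles of the same general construction. Their ionizable lipids make them positively charged in citrate and close to neutral in PBS, so you are not mixing oppositely charged colloids, and meeting a different formulation is much like meeting another particle of their own kind. Sterile filtration would remove occasional large aggregates, and any resulting loss is accounted for because the reference is the material actually injected. I would not expect pooling to change the result.

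For the size of the signal, suppose the inputs are equal and the other 64 formulations are all typical. The strong formulation would supply 10 of every 74 barcode reads, or about 13.5%, compared with about 1.4% for each of the others. Since each made up about 1.5% of the input, its enrichment over input would be roughly ninefold. Other good performers would reduce its share of reads without changing its ratio to a typical member.

Its barcode should appear as **a clear hit at or near the top of the ranking, with a normalized count roughly ten times the library median**, allowing for variation among the four mice. It belongs on your shortlist for individual testing.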